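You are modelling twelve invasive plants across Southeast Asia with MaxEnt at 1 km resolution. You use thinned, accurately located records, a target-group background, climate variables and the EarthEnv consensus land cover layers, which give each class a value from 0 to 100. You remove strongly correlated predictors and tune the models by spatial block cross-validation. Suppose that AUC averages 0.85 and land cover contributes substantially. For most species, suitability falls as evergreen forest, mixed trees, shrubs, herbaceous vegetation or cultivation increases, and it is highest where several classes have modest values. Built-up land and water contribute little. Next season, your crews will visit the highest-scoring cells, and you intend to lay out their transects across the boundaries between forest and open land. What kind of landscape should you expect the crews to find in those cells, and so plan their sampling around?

Records of weeds tend to cluster along roads, which often run through broken country, so collecting bias could produce this pattern. The target-group background should absorb much of that, however, and the weak contribution of built-up land is mildly reassuring. Accurate coordinates and spatial blocks also make misplaced records and overfitting unlikely explanations. I am willing to believe that these cells have something the plants like.

But what does a modest value in several classes mean on the ground? EarthEnv merges several global land cover products, weighting them by their accuracy. A cell can be split among forest, shrubs and cultivation because it contains patches of each. It can also be split because it holds one kind of vegetation that the products label differently. The merged values do not tell me which has happened, and an AUC of 0.85 could result from either.

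In Southeast Asia, the second possibility is substantial. The legend has no class of its own for rubber, oil palm, agroforestry or regrowth after shifting cultivation. One product may call such vegetation forest, another shrubland and another cropland. All are widespread, disturbed and readily invaded. If my species favour them, suitability should fall whenever any conventional class becomes dominant, which is just what I see. True mosaics would give similar curves, but I have measured no edge density or distance to forest that would favour that reading.

The difference matters for the crews. They could reach a top-scoring cell and find continuous plantation or scrub with no boundary to cross. If they then moved to the nearest forest edge, they would skip the habitat behind the score, and their data would appear to support my assumption.

I expect mostly disturbed, intermediate vegetation, especially tree crops and secondary regrowth, with real mosaics in some cells. I am only moderately sure of that balance, so I will inspect recent high-resolution imagery of the selected cells first. Transects will be stratified by the vegetation actually present, including stand interiors, with edges as one stratum.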